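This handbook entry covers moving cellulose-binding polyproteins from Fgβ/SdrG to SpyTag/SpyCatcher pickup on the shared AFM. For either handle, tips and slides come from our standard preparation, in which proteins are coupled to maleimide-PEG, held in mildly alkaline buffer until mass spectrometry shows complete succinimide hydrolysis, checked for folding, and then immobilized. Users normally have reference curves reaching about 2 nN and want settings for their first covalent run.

1. Keep the established preparation and force range. Covalent pickup can lower peak forces when maleimide adducts are ring-closed, probably because they miss the strengthening hydrolysis that repeated reversible pulls promote. Ours are already open at both ends, so no conditioning is needed.

2. Calibrate the cantilever and record a few trial curves to confirm that ruptures stay within range.

3. Retain single tethers with the correct fingerprint, because multiple tethers inflate forces.

4. Compare medians and upper percentiles at matched loading rates, since rupture depends on rate and maxima depend on event count.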